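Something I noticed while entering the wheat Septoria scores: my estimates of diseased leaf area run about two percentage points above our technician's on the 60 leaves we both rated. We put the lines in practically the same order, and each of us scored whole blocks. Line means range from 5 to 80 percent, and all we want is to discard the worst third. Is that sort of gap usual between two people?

Yes, that is usual, and two points is very good agreement for visual Septoria scoring. Raters often differ by more.

Because each of you scored whole blocks, a consistent offset is absorbed by the block effect, and you agree on the ranking, which is what matters for culling. There's no need to rescore or correct anything. Keep block in the analysis, rank the line means and drop the worst third.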